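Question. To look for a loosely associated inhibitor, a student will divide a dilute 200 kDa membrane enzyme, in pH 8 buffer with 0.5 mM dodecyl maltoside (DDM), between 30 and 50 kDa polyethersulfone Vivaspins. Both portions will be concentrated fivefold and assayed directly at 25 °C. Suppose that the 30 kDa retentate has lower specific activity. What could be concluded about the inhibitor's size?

Model answer. The design assumes that changing filters changes only the component being sought. But buffer additives that form aggregates may also be sorted differently, even when their aggregates outweigh both ratings.

Here the 30 kDa retentate should contain about three times as much free DDM. That alone might lower activity, so an inhibitor of 30–50 kDa could be inferred where none exists. Neither its size nor its existence would follow.

Comparing the 70 kDa micelle with the cutoff does not predict retention, which depends on device and starting concentration. Dilute DDM stays near 0.5 mM on 50 kDa polyethersulfone, but reaches about 1.6 mM on 30 kDa polyethersulfone or 50 kDa cellulose. The student should assay DDM in both retentates, top up the lower to match, and repeat the activity measurement. If detergent is responsible, the difference should disappear.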